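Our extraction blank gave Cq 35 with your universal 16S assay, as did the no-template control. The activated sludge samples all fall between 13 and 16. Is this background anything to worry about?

No, that background is normal. Universal 16S assays pick up traces of bacterial DNA in PCR reagents, and because your blank matches the no-template control, the extraction added nothing detectable. Your weakest sample is 19 cycles earlier, which means roughly 500,000 times more template, so the effect on your results is negligible.

Go ahead with the data, without subtracting anything, and:

1. Report both control Cq values with your results.
2. Keep your lowest quantification standard at least 3.3 cycles ahead of the background, so it doesn't flatten the curve.
3. Check that the automatic baseline ends before your earliest samples start rising, since Cq 13 is early.

Fresh reagents and a bench cleanup are only called for if the controls drift several cycles earlier in later runs.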